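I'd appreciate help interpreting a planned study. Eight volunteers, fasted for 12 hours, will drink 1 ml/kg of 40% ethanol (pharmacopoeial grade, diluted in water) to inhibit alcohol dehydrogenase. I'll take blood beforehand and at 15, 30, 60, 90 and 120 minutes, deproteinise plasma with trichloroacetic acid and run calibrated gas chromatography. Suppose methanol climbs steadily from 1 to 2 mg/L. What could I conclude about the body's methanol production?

Ethanol competes with methanol for alcohol dehydrogenase, and your dose, about 0.32 g/kg, should largely block methanol oxidation for these two hours. Methanol entering the body water will therefore accumulate.

Could the drink itself supply it? Pharmacopoeial ethanol is limited to about 200 ppm methanol by volume. Your 0.4 ml/kg of pure ethanol would deliver at most roughly 0.06 mg/kg, which in 0.6 L/kg of body water adds about 0.1 mg/L. That is only a tenth of your rise, even at the permitted limit, and it would arrive early instead of building steadily.

You can conclude that methanol is continuously generated within the fasting body and normally kept low by oxidation. A rise of 0.5 mg/L per hour corresponds to roughly 0.3 mg/kg per hour, or about 20 mg per hour in a 70 kg adult. Treat that as an approximate lower estimate, since inhibition is incomplete and a little escapes in breath and urine. The figure includes both gut microbial and human tissue sources, which this design does not separate.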